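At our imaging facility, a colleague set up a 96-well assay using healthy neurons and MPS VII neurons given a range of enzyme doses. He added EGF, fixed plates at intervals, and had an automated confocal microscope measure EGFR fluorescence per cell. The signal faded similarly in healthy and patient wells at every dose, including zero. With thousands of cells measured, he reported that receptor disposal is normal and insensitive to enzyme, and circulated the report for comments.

The microscope adds precision, but all those cells report on one cargo. Whether it is read by camera or by blot, receptor loss depends on entry and sorting as well as digestion. Neurons with this disease can remove EGFR and still retain the coxsackievirus and adenovirus receptor (CAR), which uses lipid rafts. Enzyme could be correcting that defect unseen on his plates.

He should duplicate the layout for CAR, keeping neurons because progenitors may lack the phenotype. A starting protocol is 200 ng/mL canine adenovirus type 2 fiber knob protein for 15 minutes at 4°C, followed by ligand-free medium at 37°C and fixation at 0, 0.5 and 2 hours. Healthy wells must show a clear decline before he compares groups.

After permeabilizing and staining for CAR and LAMP1, he should express background-corrected, whole-cell CAR intensity as a percentage of time zero and inspect lysosomal overlap. Each receptor needs its own dose-response curve. Retention of CAR alone that eases with enzyme would indicate a treatable, cargo-selective defect. How widely this occurs is unknown, so he should also check another patient line.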